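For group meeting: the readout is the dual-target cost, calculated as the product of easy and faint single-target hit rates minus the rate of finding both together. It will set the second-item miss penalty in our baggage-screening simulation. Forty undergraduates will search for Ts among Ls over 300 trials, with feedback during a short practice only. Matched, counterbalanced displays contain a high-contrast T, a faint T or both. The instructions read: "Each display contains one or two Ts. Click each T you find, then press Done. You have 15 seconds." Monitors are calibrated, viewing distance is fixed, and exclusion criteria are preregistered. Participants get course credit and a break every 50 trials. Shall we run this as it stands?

The product of the single-target hit rates is a fair baseline if each T would be equally findable alone or in company, apart from the effect of finding the other. Matched, counterbalanced displays and calibrated viewing take care of visibility, while breaks and counterbalancing limit bias from fatigue. The time limit could squeeze second detections, although one extra click should use little of the 15 seconds.

The baseline also depends on when people stop looking. In baggage screening, someone who has found nothing can decide that the bag is clear, so even a lone faint item can be missed through early stopping. Here, the instructions guarantee a target. A participant who has found nothing knows to keep searching, or to guess as time runs out. After finding the easy T, that participant can reasonably press Done, and course credit offers little reason to persist.

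The guarantee therefore supports the faint T's hit rate when it is alone, but lapses once another T is found. For illustration, suppose easy Ts are always found, and faint Ts are found 90% of the time with guaranteed presence but 70% when stopping is reasonable. The calculated cost would be 20 percentage points, even if finding a first item caused no impairment in a setting where bags can be empty.

That contribution is of unknown size, and these three display types cannot cleanly separate it from the penalty the simulation needs. More participants would only estimate the mixture more precisely.

I would not run this as it stands. Add a substantial share of matched target-absent displays, say half the trials, and change the instruction to "Each display contains zero, one or two Ts." Then calculate the cost as planned.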